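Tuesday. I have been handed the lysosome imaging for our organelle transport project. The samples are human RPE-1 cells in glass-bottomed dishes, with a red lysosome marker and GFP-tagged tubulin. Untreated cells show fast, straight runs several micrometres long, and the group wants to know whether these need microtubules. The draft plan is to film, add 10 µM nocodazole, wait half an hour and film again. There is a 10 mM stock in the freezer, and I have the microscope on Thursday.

My first question is whether this dose will remove the tracks. I would doubt it if I were mounting a filamentous fungus and filming at once. Podospora can keep its bundles at 175 µM and needs around 350 µM to lose them immediately, so I would make a stronger stock and titrate against tubulin first. Not every lab sees the same thing, and I would have to check that requirement myself.

But these are cultured human cells, for which 10 µM for half an hour is an ordinary depolymerizing treatment. The fungal figures give me no reason to change it. Going to hundreds of micromolar would only add solvent and invite precipitation and toxicity. I will follow the draft.

1. I will dilute the stock 1:1,000 into warm imaging medium just before use. That gives 10 µM nocodazole and 0.1% DMSO, so control dishes get 0.1% DMSO too.

2. I will hold the dishes at 37 °C and take short baseline movies in both channels, fast enough to follow individual runs.

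3. I will exchange the medium, wait thirty minutes and film the same cells with the same settings.

4. I will look at the tubulin channel, as I would in any drug experiment. Most of the network should be gone. A few stable microtubules often linger in animal cells, and I will note whether any remaining runs follow them.

5. I will count long, directed runs per lysosome per minute over each whole movie, since lysosomes pause even without treatment. Local jiggling will not count as transport.

6. I will wash out the drug and film again once the network has regrown, then repeat the experiment on separate days.

If runs disappear with the network, persist in DMSO and return after washout, I will report that they depend on microtubules. The freezer stock is all I need.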